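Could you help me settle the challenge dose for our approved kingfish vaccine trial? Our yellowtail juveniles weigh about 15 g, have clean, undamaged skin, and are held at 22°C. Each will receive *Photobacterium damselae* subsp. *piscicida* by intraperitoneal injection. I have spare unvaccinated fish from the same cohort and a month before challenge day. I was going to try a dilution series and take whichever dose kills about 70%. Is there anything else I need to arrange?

Your inoculum goes straight into the body cavity, so an ordinary titration is the right plan. Dose finding becomes unreliable when intact kingfish are briefly bathed in this bacterium, apparently because little of it crosses the skin and mucus. That situation calls for a small, standardized tail cut. Your needle already provides entry, and cutting would injure the fish for no gain.

Run the pilot about three weeks ahead. Inject anesthetized fish with a fixed volume from a tenfold dilution series, using about 20 fish per dose divided between two tanks, and give another group sterile diluent. Extend the series to very low doses, since something like ten injected cells can be lethal. Confirm the delivered doses by plate count.

Check that losses climb with dose in both sets of tanks, then select the dose giving roughly 60–80% mortality. Euthanize moribund fish and confirm infection by kidney culture and PCR. For the main trial, blind the operator, balance the marked groups within tanks, and report relative percent survival as 100 × (1 − vaccinated mortality/control mortality).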